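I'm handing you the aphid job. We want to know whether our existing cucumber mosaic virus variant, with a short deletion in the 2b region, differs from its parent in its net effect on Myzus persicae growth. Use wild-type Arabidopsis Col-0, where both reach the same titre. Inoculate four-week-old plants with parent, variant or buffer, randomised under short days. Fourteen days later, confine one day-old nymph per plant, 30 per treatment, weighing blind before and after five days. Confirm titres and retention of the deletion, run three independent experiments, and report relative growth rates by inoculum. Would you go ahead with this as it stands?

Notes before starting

The smallest thing I have to measure is a day-old nymph, probably around 30 micrograms, growing to a few hundred over five days. That makes the relative growth rate about 0.4 per day. A microbalance error of two micrograms at the start shifts it by under 0.015, comfortably below the 0.05 or so I would allow for variation among aphids on separate plants. With 30 per treatment, a difference of about a tenth should be detectable within one experiment, and three runs will show whether something smaller holds up. Losing a few nymphs would barely change that.

Timing could spoil the final weights if the aphids began shedding mass as offspring. They will be six days old, though, around the last nymphal stage or final moult at ordinary growth room temperatures, so reproduction should be negligible. The plants will be nearly seven weeks old, systemically infected and still vegetative under short days. One aphid is far too small to exhaust even a stunted rosette.

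My main suspicion about a 2b deletion would be that weaker silencing suppression leaves less virus in the plant, so that I end up comparing heavy and light infections. But these two reach the same titre in Col-0, and I will be confirming titres and retention of the deletion anyway. That also covers failed inoculation or the parent getting into the variant plants.

The variant might still cause different stunting, defence signalling or sap quality, and because 2b overlaps the 2a reading frame, the deletion may alter both proteins. That would matter if I had to assign a mechanism. I have been asked for this variant's net effect against its parent, and all of those routes legitimately belong in that answer. The buffer plants will show whether each infection helps or hinders the aphids.

I see no good reason to change anything, and I am quite sure the design can answer the question. I will go ahead as written and sow the first batch.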